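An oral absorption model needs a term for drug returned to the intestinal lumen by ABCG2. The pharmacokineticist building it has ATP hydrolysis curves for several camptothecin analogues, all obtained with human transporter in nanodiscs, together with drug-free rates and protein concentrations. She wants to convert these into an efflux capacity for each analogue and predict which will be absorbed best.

Start with where the phosphate comes from. A fraction f of the transporters cycles loaded while the remainder cycles empty, giving approximately

v = (1 − f) × v_empty + f × v_loaded.

The customary baseline subtraction therefore yields

v − v_empty = f × (v_loaded − v_empty).

Efflux, however, comes from loaded cycles alone. If these consume m ATP per molecule delivered, flux per transporter is

J = f × v_loaded / m.

The subtracted signal contains v_empty, whereas J does not. The signal can thus be zero or negative while efflux is positive, and entering "no efflux" for such an analogue could overpredict its absorption.

Reconstitution makes this a practical problem. In liposomes, v_empty is small and topotecan gives a positive difference. In MSP1D1 nanodiscs, v_empty is large and the same substrate gives a negative one, probably because its bulk retards closure of the nucleotide-binding domains. The difference stays positive for the smaller estrone-3-sulfate, so v_empty does not cap turnover.

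The procedure follows from this.

1. Treat each curve as specific to its compound and membrane, and retain analogues whose curves descend.
2. Measure basal, analogue, reference stimulator and reference inhibitor rates on the same material. Suitable initial conditions are 2 mM ATP, 10 mM MgCl₂, 50 µM substrate and 37 °C.
3. Vary concentration to change f, and verify the sign with newly reconstituted protein.
4. Obtain matching proteoliposome curves and compare unnormalized rates, since slowed discs may still outpace stimulated liposomes.
5. Above all, take the model's parameters from direct, ATP-dependent vesicle uptake of each analogue. Fit J = J_max × C / (K_m + C), where C is free drug concentration, and scale by intestinal transporter abundance. Probe competition cannot establish J, and neither can hydrolysis, which may cost around twenty ATP per molecule exported.

The sign change is thinly documented, and sterol differences may share responsibility with the scaffold. Steps 3 and 4 test whether it holds for these analogues.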